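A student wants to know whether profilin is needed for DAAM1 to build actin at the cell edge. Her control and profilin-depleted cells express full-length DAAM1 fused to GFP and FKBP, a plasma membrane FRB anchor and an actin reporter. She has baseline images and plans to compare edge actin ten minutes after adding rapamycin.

Release DAAM1 from actin while recruiting it, then compare the groups during regrowth.

**1. Why change her plan?** Actin appears to retain DAAM1, so rapamycin alone may deliver little in either group, making profilin seem irrelevant.

**2. What should she do?** Apply 1 µM rapamycin with 500 nM latrunculin A for about 15–20 minutes. Wash three times with warm medium containing 1 µM rapamycin, and image immediately.

**3. What must she verify?** These conditions rest on limited evidence, so she should confirm that DAAM1 reaches the membrane in both groups before washing.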